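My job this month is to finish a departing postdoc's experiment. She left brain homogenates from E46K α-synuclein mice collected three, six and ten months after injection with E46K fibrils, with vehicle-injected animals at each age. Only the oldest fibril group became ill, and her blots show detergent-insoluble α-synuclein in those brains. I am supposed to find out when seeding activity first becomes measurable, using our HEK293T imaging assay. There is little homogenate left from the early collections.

Most people would reach for E46K–YFP cells, since both the fibrils and the mice carry E46K. I could use up the early samples that way and see nothing at any age. The long wait for illness hints at a slow strain, though low titer could also explain it. If the aggregates grow slowly, daily cell division may thin them out before I can see them.

I will use the full-length E46K,A53T reporter instead. The idea is that E46K lets it take on the seed's shape and A53T makes it assemble sooner. That mechanism has not been shown directly, so I will try both lines on the blot-positive brains before touching the scarce tubes. Stock fibrils would not tell me whether a line detects brain seeds.

On day four I will calculate aggregate fluorescence per cell and judge each line against its own vehicle-brain wells. The better line gets the time course.

Early positives could be residual injected material. I will multiply the injected mass by the brain fraction loaded, divide by well volume, and make sure the result is far below what a fibril titration can detect.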